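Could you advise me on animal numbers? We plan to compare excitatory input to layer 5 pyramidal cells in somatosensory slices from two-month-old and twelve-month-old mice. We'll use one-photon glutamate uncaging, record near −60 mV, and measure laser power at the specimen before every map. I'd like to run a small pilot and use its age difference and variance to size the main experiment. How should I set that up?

Laser drift is what most people would fear in a long comparison, but your power measurements cover that.

I'd look at what the pilot's difference will represent. You are stimulating a pathway together with something that opposes it. When the opponent acts first, the signal reflects the strength of both, and groups can differ because either has changed. Replication only makes that ambiguous number more precise.

Your flashes will recruit parvalbumin (PV) interneurons, which fire ahead of excitatory cells and probably prevent some of their spikes. Maps then underestimate excitation, unevenly across layers. If older mice have weaker inhibition, they could seem to have gained connections, or a real loss could be masked. I can't predict which way age will push it, but you could end up sizing the experiment around a change in inhibition.

Build brief PV silencing into the pilot. Use PV-Cre mice, and inject Cre-dependent eNpHR3.0 virus 2–4 weeks before recording at each age. This avoids the epileptiform activity that GABA-A blockers bring. In both groups, confirm that expression spans the grid and that 593 nm light abolishes evoked spikes in labeled cells. Then map each neuron twice, once normally and once with yellow light from 7 ms before to 60 ms after each flash. Calculate silenced-to-control ratios by layer and age, without borrowing a common correction factor, and base your animal numbers on the difference and between-mouse variance in the silenced maps.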